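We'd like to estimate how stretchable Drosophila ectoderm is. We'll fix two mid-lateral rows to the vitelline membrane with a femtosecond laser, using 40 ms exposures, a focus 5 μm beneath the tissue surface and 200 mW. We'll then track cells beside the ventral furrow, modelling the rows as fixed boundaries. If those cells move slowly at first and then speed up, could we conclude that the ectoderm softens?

Your calculation assumes that something stays where you put it while a force acts on it. A weakly held object may move instead, and its travel then gets attributed to some other property. In antimicrobial plate assays, poured agar probably sweeps certain peptides across the surface, so that distant killing can be mistaken for a neighbouring colony's activity.

For you, the displaced object would be the cauterized row, dragged by the invaginating mesoderm. Your model would count its movement as stretching of the intervening cells. You would overestimate extensibility, and the moment of detachment would look like sudden softening.

That is the likelier reading with your settings. Anchors focused 2–5 μm below the surface resist initially and then come free, presumably because they fuse poorly to the membrane. Focus instead where the epithelium meets the membrane, which gives a hold that lasts through invagination, and keep refocusing along the curve. Include both rows in your movies and draw kymographs across them in every embryo. If either starts moving ventrally, remove that boundary from the model at that frame or end the fit.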